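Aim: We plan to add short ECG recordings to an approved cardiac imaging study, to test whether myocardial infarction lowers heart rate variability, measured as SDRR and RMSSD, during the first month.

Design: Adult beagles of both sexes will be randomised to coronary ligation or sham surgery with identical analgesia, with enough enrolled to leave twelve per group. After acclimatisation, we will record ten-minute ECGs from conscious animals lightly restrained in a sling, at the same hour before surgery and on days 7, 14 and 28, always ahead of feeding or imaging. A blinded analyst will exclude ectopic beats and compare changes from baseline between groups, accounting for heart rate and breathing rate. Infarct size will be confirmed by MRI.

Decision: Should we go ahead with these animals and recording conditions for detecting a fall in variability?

Resting dogs have strong vagal tone and pronounced respiratory sinus arrhythmia, so our beagles should begin with plenty of variability to lose. Recording them conscious preserves that signal, and ten minutes supplies enough beats for RMSSD and short-term SDRR. A frightened dog could lose much of its vagal tone in the sling, but acclimatisation and light restraint make that unlikely to dominate. The fixed hour and recording ahead of food and imaging remove other obvious disturbances.

Surgery, pain and analgesics can all shift variability, especially at day 7, but the sham group shares those exposures. Changes in heart rate or breathing could also mimic an autonomic effect, and our analysis already accounts for both. The heavy ventricular ectopy that follows ligation should largely have subsided by the first postoperative recording.

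Dogs also have substantial and variable coronary collaterals, so the same ligation can produce quite different infarcts. We might therefore see a modest average fall, with some recovery by day 28. MRI will tell us whether a weak response accompanies small infarcts, and the earlier recordings should catch a transient effect. With twelve per group and individual baselines, we have a reasonable prospect of detecting a substantial fall, though a subtle one could escape us.

The remaining risk lies in how we recognise ectopic beats. Software designed for human recordings often rejects intervals that differ from their neighbours by about a fifth. Healthy canine sinus rhythm readily exceeds that within a single breath. Such a filter would remove real variability, most heavily from the baseline and sham recordings, and so shrink the very difference we want to detect. Blinding would not prevent this, because the bias would be in the rule itself.

We are fairly confident that the animals and recording conditions suit the aim, and we should go ahead. Our one precaution is to have the analyst identify ectopic beats from P-wave and QRS shape, with automatic interval-based correction switched off.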